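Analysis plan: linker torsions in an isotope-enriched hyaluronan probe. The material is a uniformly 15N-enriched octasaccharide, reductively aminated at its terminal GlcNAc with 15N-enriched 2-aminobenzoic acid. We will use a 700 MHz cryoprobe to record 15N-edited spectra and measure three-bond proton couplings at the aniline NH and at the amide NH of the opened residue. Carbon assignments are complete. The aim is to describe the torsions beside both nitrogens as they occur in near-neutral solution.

Both protons must stay on nitrogen throughout the transfer delays, yet acid apparently drives the aniline's exchange while base drives the amide's. Generic rates suggest pH 7.5 to 8, which probably sacrifices aniline signal needlessly. We will therefore record 1D and HSQC spectra from pH 6 to about 10 at the measurement temperature, sampling densely above 8.5. We expect an optimum near 9.4, although only one compound supports that value. Couplings will be measured where the weaker peak is strongest, and applied near neutrality only if proton and carbon shifts match those at pH 6.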